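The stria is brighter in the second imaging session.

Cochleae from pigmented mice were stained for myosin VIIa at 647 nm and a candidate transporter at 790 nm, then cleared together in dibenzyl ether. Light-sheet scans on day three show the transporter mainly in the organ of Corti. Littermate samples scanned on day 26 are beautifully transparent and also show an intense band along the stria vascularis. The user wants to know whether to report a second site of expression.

Reporting strial expression would probably assign a storage artefact to the transporter. Beyond one to two weeks in dibenzyl ether, the stria gains nonspecific fluorescence at 647 and particularly 790 nm, however stable the dyes are. Subtracting adjacent background will not correct it.

Repeat with fresh samples, without rocking. Clear only enough for each session and scan within seven days, or clear in ethyl cinnamate after confirming that strial staining is detectable through the remaining pigment. The onset is approximate, so check it with equally stored controls lacking primary antibody.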